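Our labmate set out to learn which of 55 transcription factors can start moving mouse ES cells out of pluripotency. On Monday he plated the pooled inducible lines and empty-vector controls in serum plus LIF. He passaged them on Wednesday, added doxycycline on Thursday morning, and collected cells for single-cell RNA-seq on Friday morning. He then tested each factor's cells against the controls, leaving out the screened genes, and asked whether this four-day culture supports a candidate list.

It does. Such pools lose strong hits when induction lasts several days, because cells that respond strongly proliferate less and die more while the rest keep expanding. That process starts only when the factors are expressed. Although his culture lasted four days, induction ran from Thursday to Friday, about 24 hours. This is long enough for potent factors to alter expression and early enough that their cells should still be available to test. His comparison stands, and he can report the significant factors, with cell counts, as candidates for initiating differentiation.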